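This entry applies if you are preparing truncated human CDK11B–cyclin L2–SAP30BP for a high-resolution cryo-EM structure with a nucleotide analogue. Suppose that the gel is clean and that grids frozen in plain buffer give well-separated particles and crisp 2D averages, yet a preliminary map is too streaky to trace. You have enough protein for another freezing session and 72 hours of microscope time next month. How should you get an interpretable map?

Suspect missing views. This complex can show extreme preferred orientation on conventional grids, which leaves gaps in Fourier space even when the averages look excellent. More images of the same views will not fill those gaps. Sticking to the air–water interface is one possible explanation, but the cause is unknown.

1. Check the existing preparation. Process at least 500 movies through 2D classification and 3D refinement, and inspect the angular distribution. Uneven sampling needs correction only if it fails to fill Fourier space.

2. If views are lacking, dilute one protein batch to about 0.4 mg/mL in 40 mM HEPES-KOH pH 7.9, 200 mM KCl and 2 mM MgCl₂. Add the nucleotide analogue on ice.

3. Split the sample, and add the published 21-residue "cryo-peptide" to one half at 200 µM. Do not substitute another peptide of similar length or lysine content.

4. Apply 4 µL to plasma-cleaned UltrAuFoil R1.2/1.3 grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge. Make at least two grids from each half in the same session.

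5. Record about 500 movies per grid in similar ice. Compare angular distributions and directional Fourier shell correlation using equal particle numbers. Keep the control, because this recipe's success may owe much to grid selection, particle numbers and processing, and the peptide's share is not established.

6. Plan the main run. The peptide preparation can give better than 2.5 Å, but allow for upwards of ten thousand movies and extra classification to recover rare views. Check whether any unexplained density could be bound peptide.

Spend the 72 hours on plain grids if their coverage is adequate, or on peptide grids if only they pass. If both fail, move to detergent, a support film, another construct or tilting, which are equally legitimate remedies.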